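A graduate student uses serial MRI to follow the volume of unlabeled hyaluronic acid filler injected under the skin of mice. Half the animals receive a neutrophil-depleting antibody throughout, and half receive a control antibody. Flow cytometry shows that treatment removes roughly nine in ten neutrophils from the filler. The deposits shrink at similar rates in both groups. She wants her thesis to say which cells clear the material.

**1. Can she conclude that other cells clear the filler?**

She cannot, because breakdown need not slow in proportion to cell number. The remaining tenth can still make oxidants and is continually replenished, which may be enough for a normal rate. This holds whether she measures volume or fluorescence. She can say only that depletion had little effect and the neutrophils' role is unresolved.

**2. Which experiments would be more informative?**

She should scan filler in gp91phox-deficient mice, which lack the phagocyte oxidative burst, alongside controls matched for sex and background. She should also follow irradiated mice given stem cells, counting neutrophils in deposits during any stable period and when shrinkage begins. A hydrolyzing gel, such as oxidized alginate, should degrade equally in irradiated and healthy hosts.

**3. What if the filler persists without the burst and starts shrinking in transplanted mice as neutrophils arrive?**

That would support a key role for functional neutrophils. Both manipulations affect other phagocytes, so establishing specificity would take neutrophil-restricted deletion or rescue with normal neutrophils.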